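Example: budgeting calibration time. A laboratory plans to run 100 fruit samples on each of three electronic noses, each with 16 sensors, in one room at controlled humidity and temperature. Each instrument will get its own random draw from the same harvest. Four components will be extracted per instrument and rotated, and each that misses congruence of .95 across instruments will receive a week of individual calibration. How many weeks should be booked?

Humidity is the familiar concern with gas sensors, but here it is controlled.

The schedule, however, rests on counting disagreements among separately estimated patterns. Such a count tends to be inflated, because every estimate incorporates its own random error and may combine common and individual features in different proportions.

With different fruit and its own sensor noise, each nose may give a different version of the same ripeness component. The laboratory could spend weeks correcting differences that the analysis created.

The booking should await a better count. Components that are exactly shared often fall short of .95 in separate PCAs, even at maximal congruence, so a .89 does not justify a week's work. Standardize within instruments and fit all three jointly, allowing zero to four specific components while the others keep identical loadings. Identify the point beyond which extra specific components add almost no explained variance. Because performance with only three groups is unestablished, check that the procedure recovers known splits in simulated data of this size. Then book one week for each component that cannot be made common without a substantial loss of fit.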